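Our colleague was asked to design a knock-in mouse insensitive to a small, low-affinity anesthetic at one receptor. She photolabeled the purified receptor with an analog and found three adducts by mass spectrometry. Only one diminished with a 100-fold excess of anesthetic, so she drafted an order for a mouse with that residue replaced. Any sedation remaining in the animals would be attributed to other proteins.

Review: Hold the order, because remaining sedation could come from this same receptor. Protection makes her site a priority, but real pockets can stay labeled when a weak drug competes, though nobody knows how often. The other two remain undecided. She should vary probe concentration, look for early saturation, and seek structural or functional support for each. She should then dock both compounds, allowing 5–11 Å between adduct and pocket, and test lining mutants in cells for normal gating and anesthetic response. If a response persists, she should examine the unprotected, saturating sites before breeding animals.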